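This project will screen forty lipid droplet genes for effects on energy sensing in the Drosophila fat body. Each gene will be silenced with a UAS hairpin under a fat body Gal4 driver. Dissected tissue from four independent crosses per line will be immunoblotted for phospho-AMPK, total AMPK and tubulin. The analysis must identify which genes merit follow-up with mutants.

Each effect will be calculated as normalized knockdown signal divided by that of a matched, driven luciferase hairpin, reared and blotted alongside it, and reported with a confidence interval. Hits must also clearly exceed three driven hairpins against unrelated genes.

Parental baselines could generate false hits, even with second-hairpin confirmation, because hairpin expression in neurons can itself raise head phospho-AMPK roughly two- to threefold. Whether fat body responds likewise is untested, so we will estimate that response separately as luciferase-hairpin signal divided by driver-only signal.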